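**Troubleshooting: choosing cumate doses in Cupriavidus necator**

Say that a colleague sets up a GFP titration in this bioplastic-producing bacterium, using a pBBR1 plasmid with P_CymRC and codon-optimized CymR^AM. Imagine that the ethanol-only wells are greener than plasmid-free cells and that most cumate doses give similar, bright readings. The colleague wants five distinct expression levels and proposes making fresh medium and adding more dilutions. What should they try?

**Suspect:** Look at the repressor. Its S110G and A171V substitutions produce higher background and a compressed dose response on pBBR1 in E. coli and Burkholderia cenocepacia. Whether they do so in Cupriavidus needs a direct comparison. Extra dilutions may reveal intermediate levels, but cannot lower expression in wells that contain no cumate.

**Check:** Make a matching plasmid with both Ser110 and Ala171 restored, preserving P_CymRC and the repressor's codon optimization. Grow the two versions side by side in triplicate, under the host's normal conditions, with ethanol alone and a cumate series such as 2.5 to 400 µM. Equalize the ethanol. Compare (fluorescence − blank fluorescence)/(OD600 − blank OD600), and use a GFP blot for samples close to background.

**Action:** The double revertant is the first fix to try, with reduced leak as the goal rather than complete silence. Keep it if it is tighter and reaches the expression you need. If it does not, pick whichever version offers the more useful dose range. If both leak too much, test a single chromosomal copy or change induction systems.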